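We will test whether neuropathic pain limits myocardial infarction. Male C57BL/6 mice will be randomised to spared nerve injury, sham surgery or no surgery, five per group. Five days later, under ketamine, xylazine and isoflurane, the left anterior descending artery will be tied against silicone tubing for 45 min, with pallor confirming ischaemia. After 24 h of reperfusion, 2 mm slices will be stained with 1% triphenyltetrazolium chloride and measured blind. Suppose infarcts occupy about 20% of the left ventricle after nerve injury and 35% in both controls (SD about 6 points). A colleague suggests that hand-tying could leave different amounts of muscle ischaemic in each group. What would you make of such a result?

Let's imagine the protection proves false and work backwards. Pallor tells us that some muscle became ischaemic, and blinded staining tells us how much died. Neither measures the territory at risk, so that is where an error could hide.

How different would the ties need to be? If the same fraction of threatened muscle died in every group, we would need territories about 40% smaller after nerve injury. Individual ties and coronary branches certainly vary, but that variation is already in our SD of 6 points. With five mice per group, the standard error of a difference is about 3.8 points, making our gap about four standard errors. Randomisation makes such bad luck unlikely, and the two controls agree.

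We would therefore need a systematic bias. Nerve injury will not rearrange coronary branches in five days. A surgeon might recognise the affected paw, but consistently tying low enough to spare that much territory is unlikely when using a fixed landmark.

We should read this as evidence that prior nerve injury reduces infarct size, by about 15 points or 40%, although it does not isolate pain itself as the cause. Re-tying and perfusing Evans blue at harvest would document the area at risk, but uneven tying is an unlikely explanation.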